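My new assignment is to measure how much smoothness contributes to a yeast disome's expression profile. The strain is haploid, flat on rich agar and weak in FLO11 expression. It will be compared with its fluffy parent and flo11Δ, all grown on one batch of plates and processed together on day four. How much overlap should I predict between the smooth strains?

Batch effects are the usual fear, but shared plates and processing take care of those.

I am less sure about letting one knockout represent one trait. A protein can serve several ends, and their combined loss then gets booked to just one. ATG2A mutants meant to stop lipid transfer can also weaken membrane tethering, which overstates the case for transfer. For me, the extra loss is regulatory: removing Flo11 disturbs many genes, including its own activators, probably by feedback. Since the disome also lacks much of its Flo11, I expect many of its strongest changes to recur, making smoothness look powerful.

That overlap won't measure the shape effect, which may be tiny. I will add two independent cis3Δ isolates and verify that they are smooth while keeping most FLO11 expression. If they prove quieter, as I expect, their fold changes against the parent will be my estimate of what smoothness contributes.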